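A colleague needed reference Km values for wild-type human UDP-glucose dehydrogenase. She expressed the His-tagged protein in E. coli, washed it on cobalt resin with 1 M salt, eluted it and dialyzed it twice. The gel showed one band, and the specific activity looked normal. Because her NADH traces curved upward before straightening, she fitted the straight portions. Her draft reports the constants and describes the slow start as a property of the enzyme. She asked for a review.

Traces like these arise when the enzyme picks up UDP-4-keto-xylose inside E. coli. This metabolite mimics UDP-xylose and holds the hexamer in its inactive state, typically occupying most subunits. Neither salt, dialysis nor gel filtration removes it. Her quality checks could not reveal it, since it is invisible on a gel and barely changes maximal turnover. Even with the straight portions fitted, the Km may be about double for UDP-glucose and an order of magnitude too high for NAD+.

She should load fresh lysate and take each wash to baseline. The phosphate below is 50 mM Na/K phosphate, pH 7.8.

1. Wash with phosphate containing 300 mM NaCl and 5 mM imidazole, then phosphate with 1 M NaCl, then phosphate with 10% glycerol.
2. Add the missing step, **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, continuing until the nucleotide peak at 260 nm is over. Twenty column volumes is a first guess. This buffer must lack glycerol, which binds borate and lowers the pH.
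3. Elute with 300 mM imidazole in phosphate, and dialyze the imidazole away.
4. Scan a sample at about 7 mg/mL. Boil it for one minute, cool it, centrifuge it and scan the supernatant.
5. Using 1 cm absorbances, calculate molar nucleotide as supernatant A262/9,820 and molar subunits as (original A280 − supernatant A280)/50,600. Lengthen the borate wash unless their ratio is close to zero.
6. Follow 340 nm, ideally by stopped flow, with 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. The lag should be absent, and five minutes of preincubation with 1 µM UDP-xylose should bring it back.

She can then remeasure both saturation curves, using the Hill equation for NAD+ because mild negative cooperativity remains. The claim of an intrinsic slow start should come out of the draft.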